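A worm biologist would naturally assume that a fatty acid mixed into food reaches the tissues. Yet the free acid can fail to rescue lipid-starved worms when its methyl ester succeeds, possibly because the ester passes through membranes better.

Someone staining worm larvae might similarly trust one cuticle digestion time for every strain. Some strains take far longer to open, nobody knows why, and so stay unstained by antibodies. In each case, applying a reagent is mistaken for delivering it.

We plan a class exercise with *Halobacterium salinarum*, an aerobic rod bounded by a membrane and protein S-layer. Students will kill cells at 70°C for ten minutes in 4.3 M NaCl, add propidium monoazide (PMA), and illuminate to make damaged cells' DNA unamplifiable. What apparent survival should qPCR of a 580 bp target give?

Once again, the reagent must get through an outer layer before it can act.

| Agent | Obstacle | False reading |
|---|---|---|
| Fatty acid | Membranes, possibly | Lipid is irrelevant |
| Antibody | Cuticle | Protein is absent |
| PMA | S-layer, probably | Dead cells are alive |

The comparison predicts too much apparent survival, but not how much. In this system, where salt also weakens PMA, expect a delay of only about five or six cycles, or roughly 2–3% apparent survival in a dead culture.

As with cuticle digestion, the aim is to open the covering without destroying the specimen. Live *Halobacterium* withstands 2 M NaCl and 25 mM KCl if 15% sucrose is present. In that buffer, give 5 mM EDTA for ten minutes to break up the S-layer, confirm that live rods become spheres, and use 50 µM PMA. Retain the 580 bp target, because 100 bp yields only about three cycles. Students should then see over ten cycles for killed cells and almost none for live ones.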